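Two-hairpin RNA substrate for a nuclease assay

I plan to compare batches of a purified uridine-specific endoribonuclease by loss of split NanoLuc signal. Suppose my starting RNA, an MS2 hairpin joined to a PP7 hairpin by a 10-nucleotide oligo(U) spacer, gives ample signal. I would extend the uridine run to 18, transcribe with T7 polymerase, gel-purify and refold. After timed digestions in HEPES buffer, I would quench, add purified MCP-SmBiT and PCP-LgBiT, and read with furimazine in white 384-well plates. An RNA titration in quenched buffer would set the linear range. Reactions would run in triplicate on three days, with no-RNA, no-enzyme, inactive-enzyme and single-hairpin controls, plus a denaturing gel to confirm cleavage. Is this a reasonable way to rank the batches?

Adding eight uridines moves the luciferase fragments apart, so I first want to know whether they will still meet. Oligo(U) is flexible, and its typical span should grow from roughly 3 or 4 nm to about 5 nm. Allowing for the proteins and linkers, I estimate a local fragment concentration of several hundred micromolar, against a SmBiT–LgBiT dissociation constant near 200 µM. The extension might cost up to about half the light, which an ample starting signal can absorb. After cleavage, the fragments fall to bulk concentrations, presumably nanomolar, so the contrast should remain large.

Transcription deserves a look because a hairpin followed by uridines resembles a terminator, and T7 polymerase can also slip on long runs. Yield may fall, but the starting RNA already has that arrangement, and gel purification removes products lacking the second hairpin. Each well needs roughly a picomole or less, whereas even a poor transcription should supply hundreds. Slight variation in spacer length would be shared by all enzyme batches.

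Could the readout saturate or lag behind digestion? Excess RNA could separate the two coat proteins onto different molecules, but the titration will reveal that range. Cleaved hairpins still bind protein, yet their total number stays constant, so signal should follow the intact fraction. One cut anywhere in the spacer breaks the link, and although extra uridines may speed that up, the timed digestions will show whether substrate runs out too early. The reporters arrive after quenching, so they cannot shield the RNA during digestion. Titrating in quenched buffer accounts for effects on luciferase, while the inactive enzyme and gel distinguish cleavage from simple binding.

I would go ahead as planned. I am fairly confident that the remaining risks, mainly lower RNA yield and somewhat dimmer signal, would affect all batches alike and leave their ranking intact.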